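Glance at the dreadful absorbance ratios of DNA extracted from phenolic-rich roots with a soil kit, and you would call it useless. Yet it can amplify fungal targets perfectly well. Contaminants that absorb ultraviolet light need not inhibit polymerase once diluted, and only a trial PCR tells you. Whenever admission depends on a property that good cases can lack, good cases get thrown out.

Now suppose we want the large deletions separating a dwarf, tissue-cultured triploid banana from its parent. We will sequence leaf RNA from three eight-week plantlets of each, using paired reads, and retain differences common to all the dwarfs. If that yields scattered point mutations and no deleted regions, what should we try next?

Our admission test is presence in every replicate, and real events can fail it. Agreement corresponds to the purity ratio, and an unevenly distributed deletion to the usable extract. Banana plantlets can differ in their deletions, or mix deleted and intact cells, so even the predominant deletion may vanish. We would wrongly pronounce the chromosomes intact.

So go back to the rejects. Keep the agreement rule for point markers, but plot each dwarf separately against the parent, looking for runs of neighbouring genes with full or partial allele loss. Our equivalent of the trial PCR is sequencing a couple of sites per run in genomic DNA, which excludes allele-specific expression. Do that in dozens of plantlets for prevalence, and in several organs per plant for chimerism.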